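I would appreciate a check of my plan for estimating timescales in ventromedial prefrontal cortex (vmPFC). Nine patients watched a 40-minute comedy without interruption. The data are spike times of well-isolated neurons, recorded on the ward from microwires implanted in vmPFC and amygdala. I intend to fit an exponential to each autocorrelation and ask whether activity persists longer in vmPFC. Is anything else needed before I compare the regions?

The usual approach is to read autocorrelation decay as neural persistence, which fails when the measurement adds slow noise of its own. That can happen in smoothed 3T fMRI of vmPFC, where voxels with poor signal near the sinuses can look misleadingly slow. Reports are mixed, so anyone with such images should plot decay against temporal signal-to-noise ratio, adjust for it and seek independent replication.

Your measurements, however, are spikes recorded through wires. Susceptibility dropout is a property of MR imaging and has no route into them, so go ahead as planned.

Count spikes in fixed bins, such as 50 milliseconds, and calculate each neuron's autocorrelation until it levels off. Fit A(t) = a·exp(−t/τ) + c, leaving out lag zero and any initial dip from refractoriness or adaptation. Apply your normal criteria for unit stability, spike count and fit quality. Then compare log τ between regions in a mixed model that groups neurons by patient. A reliably larger τ in vmPFC can be reported as more persistent firing during the comedy.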